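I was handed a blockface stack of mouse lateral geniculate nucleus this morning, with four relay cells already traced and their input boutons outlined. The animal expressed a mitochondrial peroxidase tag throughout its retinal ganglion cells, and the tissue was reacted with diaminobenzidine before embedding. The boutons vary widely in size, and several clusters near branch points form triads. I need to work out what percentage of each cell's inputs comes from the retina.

Interneuron dendritic terminals in the geniculate, called F2 boutons, can be as large as retinal boutons and can have similarly pale mitochondria. That matters when origin is inferred from appearance in unlabeled tissue. There, I would have to check candidates for incoming synapses or an interneuron parent to avoid inflating the count. Labs differ on how strong the resemblance is, so I would also test it by scoring known interneuron terminals blind.

In this animal, though, the ganglion cells carry a tag. I will be identifying their terminals by reaction product, which an interneuron will lack whatever its size or place in a triad. The extra tracing is unnecessary, and the ordinary count is right.

I will confirm that the reaction is visible through the depth of the stack, then score each bouton as tagged or untagged across consecutive sections. Where a bouton has no mitochondria, I will read the tag in its axon. For each cell, I will report tagged boutons divided by all input boutons.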